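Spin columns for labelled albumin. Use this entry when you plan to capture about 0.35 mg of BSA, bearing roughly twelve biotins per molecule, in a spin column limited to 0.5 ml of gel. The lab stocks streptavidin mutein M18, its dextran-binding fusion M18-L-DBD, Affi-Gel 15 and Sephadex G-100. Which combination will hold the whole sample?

1. Compare resins by tetramer density multiplied by BSA bound per tetramer, because good orientation alone does not ensure capacity.
2. Pass over the fusion. Even saturated Sephadex carries so little ligand that this bed would hold only about 0.25 mg of BSA.
3. Amine-couple 0.5 mg of M18 to 0.5 ml of Affi-Gel 15. The denser ligand doubles capacity to about 0.5 mg.
4. Apply the 0.35 mg sample to the Affi-Gel column, since this leaves a comfortable margin below its limit.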